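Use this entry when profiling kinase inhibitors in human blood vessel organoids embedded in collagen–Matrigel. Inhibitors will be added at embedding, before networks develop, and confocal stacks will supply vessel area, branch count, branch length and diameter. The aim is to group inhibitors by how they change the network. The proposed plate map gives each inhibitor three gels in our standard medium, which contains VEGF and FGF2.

1. Run each inhibitor both with and without the added VEGF and FGF2. In fibrin, spheroids from at least one human stem cell line form similar networks either way, yet respond differently to drugs. Supplements understate vessel loss from 250 nM LDN-193189, while omitting them understates DAPT. Collagen–Matrigel needs its own check.
2. Before committing the panel, confirm that unsupplemented controls form networks, since failed controls cannot reveal inhibition. If they fail, try the lowest supplementation that supports networks as the second condition.
3. Compare each inhibitor with vehicle in the same medium, so that medium effects are not credited to the drug.
4. Image early and at the endpoint. Score endothelial sheets and rounded cells separately, because vessel measurements can miss them.
5. Before economizing, test 20 µM DAPT, 100 µM 8Br-cAMP, 250 nM LDN-193189 and several panel members in both conditions, using at least three gels each and two differentiations. Use one medium for similar inhibitors only if clear effects occur and all match. Otherwise, group the inhibitors using both profiles.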